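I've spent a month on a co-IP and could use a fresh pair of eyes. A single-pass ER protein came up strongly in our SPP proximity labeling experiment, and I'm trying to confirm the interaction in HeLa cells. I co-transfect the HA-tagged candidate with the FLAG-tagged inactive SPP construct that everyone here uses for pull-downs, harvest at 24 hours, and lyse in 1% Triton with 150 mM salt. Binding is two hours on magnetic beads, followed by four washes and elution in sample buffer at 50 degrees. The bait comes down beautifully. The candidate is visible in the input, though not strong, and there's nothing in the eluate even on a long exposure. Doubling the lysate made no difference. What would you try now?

I'd change the detergent first. Triton often disrupts contacts between transmembrane helices, which would explain excellent bait recovery with no partner, however much lysate you use.

1. Split one harvest between 1% digitonin, 1% CHAPSO and your Triton buffer. Keep the salt at 150 mM, lyse for 30 to 60 minutes on ice, and do three quick washes in 0.1 to 0.2% digitonin or 0.5% CHAPSO for the new conditions. Include a known partner, such as XBP1u or heme oxygenase 1, a no-bait sample and an unrelated ER membrane protein, since mild detergents also preserve nonspecific associations.

2. Run wild-type SPP as bait in parallel, with and without (Z-LL)2-ketone, especially if your labeling used it. Your inactive construct is probably an aspartate mutant, which traps substrates well but might lose an uncleaved partner that needs those aspartates to bind. If only wild type recovers the candidate, try a PAL-motif mutant, which keeps both aspartates, and check that it binds but no longer cleaves a known substrate.

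3. If the known partner comes down but your candidate doesn't with either bait, the contact may be transient. Crosslink intact cells in PBS with 0.5 to 1 mM DSP for 30 minutes at room temperature, then quench with 20 to 50 mM Tris for 15 minutes. Keep reductant out until elution. DSP needs accessible lysines, so try 0.5% formaldehyde for ten minutes if the candidate has few.

4. The weak input may also put a small bound fraction below detection. Shift the plasmid ratio toward the candidate, say 3:1, and try 10 µM MG132 for the last four hours in case it is being degraded. The reciprocal HA pull-down is useful here because it enriches the scarcer partner.

Save the insoluble pellet and unbound fractions from that first comparison. Candidate in the pellet means poor extraction, an undiminished signal in the unbound fraction means little was captured, and loss from both unbound and eluate suggests degradation or loss during washing.

If all this is negative while the positive control works, the candidate may simply be a neighbor. I'd then stop optimizing the co-IP and test whether SPP depletion or inhibition changes its abundance or processing.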